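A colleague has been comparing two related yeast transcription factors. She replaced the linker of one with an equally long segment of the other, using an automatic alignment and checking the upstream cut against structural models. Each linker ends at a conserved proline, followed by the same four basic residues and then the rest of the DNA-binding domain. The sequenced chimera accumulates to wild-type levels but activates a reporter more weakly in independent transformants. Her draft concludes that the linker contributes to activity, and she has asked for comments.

**Review**

The conclusion is supported. With a swap of this type, I check whether part of a neighboring motif has moved along with the linker. That can happen when a charged run is longer in one parent than in the other. An alignment without gaps may then label a motif residue as linker, and the remedy is to align the runs as complete units and cut outside them.

Here both parents have the same four basic residues, and the conserved proline fixes where they begin. There is no spare residue to misassign. The chimera therefore carries the recipient's motif with its original length and charge, and the automatic alignment was an adequate guide. Constructs with shifted boundaries would add little.

The ordinary controls are also in place. The upstream cut has structural support, the clone is verified, protein abundance is matched, and the reduction is reproducible.

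She should report reporter activity relative to wild type with its uncertainty, list the exchanged residue ranges, and keep her conclusion as written.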